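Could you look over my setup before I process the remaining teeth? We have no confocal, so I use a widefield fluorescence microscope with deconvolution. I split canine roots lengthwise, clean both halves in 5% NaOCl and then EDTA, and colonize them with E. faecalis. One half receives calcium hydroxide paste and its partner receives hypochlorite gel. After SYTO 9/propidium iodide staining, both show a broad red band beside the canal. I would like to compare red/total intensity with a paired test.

Change the cleaning step first. NaOCl, particularly with EDTA, erodes dentin so that it can stain red without any bacteria. The color weakens away from the canal and resembles a killing front. Because it originates in the specimen, widefield imaging is vulnerable too. Pairing will not cancel it, since the gel half receives extra damage that may inflate its ratio.

Start fresh halves using saline, then the briefest sonically activated 17% EDTA exposure that opens the tubules, then ultrapure water. Keep untreated halves with and without bacteria. Most importantly, give uninfected pairs the full paste and gel treatments. Photograph them at corresponding positions with the same exposure and deconvolution settings. The artifact rests on largely qualitative evidence, and these pairs will show how much you have.

Under your highest useful magnification, accept cells within tubules and reject glowing walls or matrix. Your rule should detect virtually no killing in the uninfected pairs. If it passes, compare both the extent of killing and the green survivors within each tooth. If blur prevents that separation, describe the fluorescence as confounded and run your paired test on culture counts.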